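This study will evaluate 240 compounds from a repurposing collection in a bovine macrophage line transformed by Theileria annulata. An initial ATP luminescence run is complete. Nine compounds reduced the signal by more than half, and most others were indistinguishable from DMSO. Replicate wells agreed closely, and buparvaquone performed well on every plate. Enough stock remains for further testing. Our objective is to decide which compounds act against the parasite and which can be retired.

The conventional analysis would advance the nine compounds and retire the rest, but that could discard some of the best candidates. A compound can deplete Theileria about as much as buparvaquone while its host proliferates normally for days. ATP can also fall through simple host toxicity. Good replicates and a responsive reference drug resolve neither problem.

1. We will image all 240 compounds, regardless of ATP result. This matters most, because later analysis cannot recover a compound excluded here.
2. Cells will receive 10 µM compound for 48 hours, alongside DMSO and 50 ng/mL buparvaquone.
3. We will stain with DAPI, anti-H3K18me1 for parasite nuclei, and a schizont surface antibody.
4. In each of three experiments, we will record host numbers and count parasite nuclei in at least 50 cells per condition. Percentage infected is unsuitable because a cell with a shrunken schizont still scores as infected.
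5. The primary endpoint will be parasite reduction, 1 − (treated nuclei per cell / DMSO nuclei per cell), plotted against host count relative to DMSO.
6. A hit must lower nuclei per cell by more than three standard deviations of the DMSO controls. Host inhibition is not required.
7. Hits with normal host numbers will be classed as host-sparing. Those lowering both counts will undergo toxicity testing in uninfected cells.
8. We will confirm hits at lower doses and in a second infected line, using DAPI or surface staining to exclude mere loss of the nuclear mark. Soft-agar assays will follow, since colony formation can fail while ordinary growth continues.

Pending imaging, ATP-negative compounds will be listed as "no effect on host growth; antiparasitic activity not determined." Evidence for host-sparing activity is limited to one chemical family in culture, so we cannot predict its frequency. A hit will not establish cure, efficacy in animals, or a target within the parasite.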